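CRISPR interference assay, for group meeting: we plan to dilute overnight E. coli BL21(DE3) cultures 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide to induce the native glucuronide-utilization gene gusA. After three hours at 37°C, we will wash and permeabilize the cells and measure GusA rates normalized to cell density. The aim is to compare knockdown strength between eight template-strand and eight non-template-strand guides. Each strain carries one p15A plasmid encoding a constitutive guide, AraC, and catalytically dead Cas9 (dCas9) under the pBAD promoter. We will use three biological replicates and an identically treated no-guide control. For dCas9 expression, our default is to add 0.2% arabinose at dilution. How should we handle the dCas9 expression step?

I need gusA to be well induced in the control, and dCas9 to be present at a level that lets guides differ. Adding arabinose at dilution has to deliver the second without spoiling the first.

Timing is one concern, since stable GusA made before dCas9 accumulates will persist. But biomass should increase roughly twentyfold or more, so with sustained induction, most enzyme will be made later. I expect a modest background from that lag.

Is arabinose only an inducer here? In common pBAD hosts such as TOP10, it cannot be metabolized. BL21(DE3), however, retains araBAD, so 0.2%, about 13 mM, is a substantial carbon source. My reporter is a native operon for using an alternative carbon source, subject to cAMP–CRP control. Arabinose consumption could therefore suppress gusA induction independently of any guide.

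The identically treated no-guide control would correct for a moderate shared reduction. It cannot restore a signal pushed near background, where strong and weak guides would look alike. I don't know how large the suppression will be, but nothing stated excludes it. Adding the same dose earlier would leave this risk in place.

Do I need arabinose at all? pBAD is fairly tight, but I have a multicopy plasmid, LB without added glucose, constitutive guides and just one chromosomal target locus. Basal dCas9 could well suffice. It would already be present at dilution, and would be less likely to saturate repression and hide strand differences. Still, its sufficiency needs measuring before I commit all sixteen guides.

I would drop the automatic 0.2% addition and first run the no-guide strain and two guides per strand with zero, 0.002%, 0.02% and 0.2% arabinose, examining absolute GusA rates as well as knockdown. Because GusA destroys its own inducer, I would also read supernatant p-nitrophenol in that pilot and harvest earlier if the glucuronide is nearly exhausted. The full comparison then gets the lowest dose giving a strong control signal and clear knockdown, with no arabinose if basal expression achieves that.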